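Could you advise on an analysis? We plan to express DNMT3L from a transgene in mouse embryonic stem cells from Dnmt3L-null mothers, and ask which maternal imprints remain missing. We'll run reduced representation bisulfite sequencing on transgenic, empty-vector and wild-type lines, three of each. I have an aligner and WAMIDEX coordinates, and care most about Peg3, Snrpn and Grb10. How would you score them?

I'd think first about letting borrowed limits decide which observations count. Any rigid definition loses the true members that fall outside its picture of the group. Immunologists meet this with Thetis cells, where insisting on the standard marker excludes many of a subset that expresses it weakly. For you, the definition is the annotated interval, and the excluded members would be imprinted CpGs beside it. You would understate how much DNA remains demethylated.

WAMIDEX boundaries sometimes interrupt the real region or stop short of it. Strict overlap can cost nearly half the affected sites at Grb10, and almost all at Zac1. Before scoring, plot every covered CpG through the gaps and 1–2 kb beyond each end. Comparing wild-type with empty-vector lines, merge or extend wherever methylation consistently drops from around 50% to very little. Apply those boundaries to all nine lines, average the CpGs with at least 20 reads in each, and show the catalogue-based scores too.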